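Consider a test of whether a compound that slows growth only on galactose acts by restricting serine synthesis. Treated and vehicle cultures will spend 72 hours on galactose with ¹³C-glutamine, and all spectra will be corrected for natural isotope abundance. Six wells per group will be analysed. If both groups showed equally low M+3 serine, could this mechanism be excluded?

Naturally occurring carbon-13 might seem to confuse such small values, but the correction accounts for it. What matters more is that the negative result would come from an assay whose untreated signal is already near the floor. An assay can reveal a decrease only if it has room to fall.

In these cultures, even three days of labeled glutamine leave the precursor 3-phosphoglycerate mostly unlabeled. Blocked and open pathways can therefore both yield little labeled serine, and the true mechanism might be wrongly dismissed.

To decide, establish the drug's effect in unlabeled galactose medium, then add concentrated [U-¹³C₆]glucose directly to it. Although sustained glucose removes the growth effect, a block formed over days can persist for the minutes needed. Quench replicate wells at 10 and 30 minutes, and measure unpulsed pools as well, in case reversal is unusually fast. Strong, matched 3-phosphoglycerate labeling, with lower phosphoserine and serine labeling in treated cells, would indicate restricted synthesis.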